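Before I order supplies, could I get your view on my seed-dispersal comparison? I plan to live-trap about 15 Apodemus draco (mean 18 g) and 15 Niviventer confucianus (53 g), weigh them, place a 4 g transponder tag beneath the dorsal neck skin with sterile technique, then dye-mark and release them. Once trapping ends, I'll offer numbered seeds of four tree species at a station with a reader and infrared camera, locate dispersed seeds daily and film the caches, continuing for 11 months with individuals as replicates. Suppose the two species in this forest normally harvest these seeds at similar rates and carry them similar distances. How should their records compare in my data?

Each seed record depends on a tagged animal surviving release, returning to the station, being read, and carrying a seed to somewhere you can find it. The first steps worry me most. A 4 g tag is about 22% of an 18 g Apodemus and 7.5% of a 53 g Niviventer. Both exceed the usual guide of roughly 5%, and the mouse bears three times the relative load. A percent or two would probably matter little, but a fifth of body mass under the neck skin is likely to hinder movement and cause wound breakdown, tag loss or death. Sterile technique does nothing about that bulk.

At the station, mice that have died or shed their tags vanish from the reader's records, while untagged animals remove seeds you cannot assign to individuals. The remaining tagged mice must carry each seed on top of the implant, so they will probably take fewer, eat more on the spot or cache closer. Over 11 months, your mouse sample would also shrink towards the strongest individuals. Because the burden tracks species, your comparison cannot separate it from a natural difference.

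At recovery, seeds taken into burrows or beyond your search area drop out. That could shorten recorded distances, but it would need to differ substantially between species to create a gap, and nothing here suggests it would rival the tag effect.

I would expect Apodemus to show fewer visits and harvested seeds, shorter carrying distances and earlier disappearance than Niviventer, despite their normally similar behaviour, although Niviventer may be somewhat impaired too. Please don't implant 4 g tags. Check that the listed mass is correct, and order standard glass PIT tags of about 0.1 g, roughly 0.6% of a mouse's mass, with an antenna suited to their short read range. With those, the two species' records should be similar.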